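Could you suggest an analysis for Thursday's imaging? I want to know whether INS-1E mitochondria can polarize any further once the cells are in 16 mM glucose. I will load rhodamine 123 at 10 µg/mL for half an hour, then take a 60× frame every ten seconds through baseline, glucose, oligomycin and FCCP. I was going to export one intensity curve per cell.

Take your answer from the nuclei. Oligomycin will dim the mitochondria in these cells, so per-cell curves will show an extra hyperpolarization that is not real.

High-pass filter the frames spatially and plot the mitochondrial signal to see that dimming. Make a maximum projection of the filtered series, then draw nuclear regions untouched by mitochondria. Measure these on the unfiltered frames, minus background, to follow cytosolic dye. If they fail to dip with glucose and climb with FCCP, repeat with calibrated TMRM. Otherwise, report their oligomycin response against a vehicle well.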